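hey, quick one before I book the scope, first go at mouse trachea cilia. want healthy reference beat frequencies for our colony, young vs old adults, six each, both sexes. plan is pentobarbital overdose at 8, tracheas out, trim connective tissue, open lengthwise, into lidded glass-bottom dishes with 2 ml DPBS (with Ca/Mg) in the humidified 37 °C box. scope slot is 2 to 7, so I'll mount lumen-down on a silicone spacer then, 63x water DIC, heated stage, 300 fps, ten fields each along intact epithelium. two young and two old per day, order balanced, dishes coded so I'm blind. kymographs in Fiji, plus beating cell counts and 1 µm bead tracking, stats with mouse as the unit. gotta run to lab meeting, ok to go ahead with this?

Counting from dissection at 8 to a slot running from 2 to 7, I get roughly six to eleven hours between death and imaging. The tissue spends that time at 37 °C in DPBS, which as described supplies salts but no glucose or amino acids. Beating consumes ATP continuously, and warm tissue will draw down its reserves. The cilia may well still move at 2, but they could be slower, with fewer cells active and weaker bead transport. Humidity prevents evaporation but does nothing about starvation.

Would your balanced order rescue this? It spreads the wait evenly between ages, but that only helps if both decline at the same rate. Old epithelium might tolerate deprivation worse, creating an age difference that was absent in the animal. Even equal decline would leave your reference values too low. Choosing intact fields won't protect you, because depleted cells can look normal.

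I also wonder about temperature. If the 63x is an immersion objective at room temperature, it draws heat from exactly the spot you are filming. Beat frequency is strongly temperature dependent, so the stage could read 37 °C while every mouse reads slow.

The rest worries me less. Pentobarbital can depress beating, but exposure is brief and rinsing should remove much of it. Recording at 300 fps comfortably resolves a rough expectation of 10 to 25 Hz, the spacer keeps the cilia off the glass, and calcium and magnesium help preserve the epithelium.

I'm fairly confident the long hold risks misleading baselines, though I can't predict by how much, so I'd book the scope with two changes. First, stagger the culls so each trachea is imaged within about an hour of removal, keeping it in a glucose-containing medium such as HEPES-buffered DMEM/F-12 throughout. Second, check the temperature at the tissue position with the objective in place, and warm the objective if it falls short.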